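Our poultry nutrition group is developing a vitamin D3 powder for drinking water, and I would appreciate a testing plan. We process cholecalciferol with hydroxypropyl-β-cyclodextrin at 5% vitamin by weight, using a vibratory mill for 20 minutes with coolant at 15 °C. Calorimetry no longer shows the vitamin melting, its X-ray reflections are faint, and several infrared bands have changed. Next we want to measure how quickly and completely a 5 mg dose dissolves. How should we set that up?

Start by finding out whether the powder is still 5% vitamin, because every dissolution percentage depends on it. Cholecalciferol is sensitive to heat and oxidation. Your coolant controls the average jar temperature, but the powder caught in an impact still experiences heating and shear. The changes you describe can accompany decomposition as well as complexation.

With lipoic acid, another fragile compound, something like four tenths can disappear during brief milling. How widely that applies is uncertain, and the following sequence will show whether it affects you.

1. Extract at least three samples of a fresh batch, protected from light. Use an HPLC method that separates cholecalciferol from its isomers and oxidation products. Treat a blend that never entered the mill identically, to confirm that extraction is complete.
2. Divide intact vitamin mass by sample mass to obtain the true fraction. Divide that by 0.05 for recovery, correcting for any water gained or lost.
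3. If recovery disappoints, repeat with a longer extraction. Also wash the jar and balls with solvent and analyze the washings, since a low number alone does not prove decomposition.
4. Weigh out 5 mg divided by the true fraction for each test. That is 100 mg if everything survived, or about 143 mg if the fraction were 0.035. In the latter case, using 100 mg would cap apparent dissolution at 70%.
5. Revise the process if much vitamin is missing, or the birds will drink additional cyclodextrin and whatever the vitamin became. If the mill is your only option, turn it down and test at intervals for a point where crystals are gone but content holds.
6. Try freeze-drying and spray-drying, judging both by recovery. Hot inlet air need not rule out spraying, because droplets cool by evaporation and dry within seconds.
7. Finish each dissolution run by assaying both the liquid and the remaining solids. Together they should contain your 5 mg.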